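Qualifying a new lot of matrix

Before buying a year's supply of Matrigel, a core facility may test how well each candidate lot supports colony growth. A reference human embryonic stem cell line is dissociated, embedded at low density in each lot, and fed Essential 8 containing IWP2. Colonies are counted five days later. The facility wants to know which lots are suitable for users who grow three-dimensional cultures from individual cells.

A good lot can look unsuitable if the medium lets the founding cells die. Essential 8 lacks albumin, and under these conditions ROCK inhibition alone gives incomplete protection. Seed every lot with both 1% w/v serum albumin and 10 µM Y-27632, keeping IWP2 at 2 µM. Survival should approach that with 10% CloneR, which can replace the albumin and Y-27632.

Suspend about 3,000 cells in 100 µL of the supplemented medium and combine them with an equal volume of the candidate matrix in a 35 mm dish. Allow 30–60 minutes at 37°C for gelling, then add 3 mL of that medium. Omit albumin after the first 24 hours. On day 5, divide colonies by cells seeded and multiply by 100 to compare lots.

Support for this recipe is limited, and experience varies among laboratories. Before judging any candidate, use the current lot to test each supplement separately, the two combined, and CloneR, all in triplicate. Then hold the chosen medium constant across lots.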